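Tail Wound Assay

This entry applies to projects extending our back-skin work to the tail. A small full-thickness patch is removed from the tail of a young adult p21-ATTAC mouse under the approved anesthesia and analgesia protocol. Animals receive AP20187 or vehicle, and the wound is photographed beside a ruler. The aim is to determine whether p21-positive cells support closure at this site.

1. Breed homozygotes for both groups, verified by inserted-versus-empty-locus PCR. Heterozygotes can give false negatives, probably from insufficient caspase.
2. Give 2 mg/kg AP20187 once, shortly before surgery. Stored mRNA produces p21 from roughly 90 minutes, so waiting days risks missing its role.
3. Compare baseline-normalized areas on days 1–3, when the cells should matter most.
4. Count dermal cells staining for p21 protein at 24 hours. Experience elsewhere is mixed and tail skin may differ, so killing needs checking here.
5. Repeat any heterozygote null lacking verified depletion in homozygotes, because it is inconclusive.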